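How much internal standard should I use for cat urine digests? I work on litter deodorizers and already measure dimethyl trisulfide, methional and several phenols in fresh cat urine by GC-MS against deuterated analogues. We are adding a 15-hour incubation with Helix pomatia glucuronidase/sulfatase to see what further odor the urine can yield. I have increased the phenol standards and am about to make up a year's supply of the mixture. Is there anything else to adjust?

Hold off on the big batch until you have measured what digestion does to the sulfur compounds. Raising only the phenols assumes that an odorant needs a conjugation site to increase. In human urine, however, you should expect around ten times more methional and fifteen times more dimethyl trisulfide. A similar rise would leave your samples badly underspiked.

Those figures are tentative and may not carry over to cats, so use them only as opening guesses. Split urine from several animals into fresh and digested portions. After incubation, spike each digest with fresh concentration × urine volume × guessed increase. For example, 1 µg/L trisulfide in 2 mL calls for 30 ng.

Calibrate from 1:5 to 5:1 analyte to standard, repeat anything outside that range, and check the digests for coelution. Then make separate fresh and digest mixtures, each aimed at 1:1 using your own measurements.

Check surprising gains against enzyme-free urine, an enzyme blank and a digest with azide. Label the extra sulfur odorants "released or formed by treatment," because their source is unsettled.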